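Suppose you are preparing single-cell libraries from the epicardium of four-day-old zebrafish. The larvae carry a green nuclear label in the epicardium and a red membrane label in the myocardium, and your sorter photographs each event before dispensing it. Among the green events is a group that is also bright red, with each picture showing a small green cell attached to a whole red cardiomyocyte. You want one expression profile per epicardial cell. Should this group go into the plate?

Discard these events, as you would any doublet.

There is a circumstance in which rejecting two-colour events costs you wanted cells. In larval zebrafish, some epicardial cells on the ventricle show weak signal from a membrane-bound myocardial reporter, for reasons that remain unknown. A gate that removes everything red loses those cells and probably tilts the collection towards the outflow tract. That is why faintly red single cells should be located by confocal imaging of intact hearts before anyone decides their fate.

Here, however, the photographs settle the matter. Each event contains two cells, one of them an entire cardiomyocyte. Both would be lysed in the same well, and their RNA would be read as a single mixed transcriptome. This is true wherever the epicardial partner came from, and whether or not it has any red signal of its own.

The judgement covers only the pictured pairs, so treat any dimly red singlets as a separate question. Apply your ordinary doublet exclusion and send this group to waste.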